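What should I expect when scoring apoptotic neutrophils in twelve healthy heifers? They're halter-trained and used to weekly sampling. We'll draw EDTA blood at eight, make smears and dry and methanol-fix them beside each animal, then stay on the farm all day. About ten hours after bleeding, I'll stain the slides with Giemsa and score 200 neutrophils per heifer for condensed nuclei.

**Best answer:** Most people would ask about handling stress, but animals so accustomed to sampling give little reason for concern.

The long gap before measurement is more interesting, because samples that remain active drift while they wait. A purified protein, for instance, can shift between single and paired forms in the fridge. Likewise, neutrophils in refrigerated cattle blood keep entering apoptosis, which is why isolation should start within three hours.

That drift requires living cells, though, and yours will be fixed within minutes. A methanol-fixed neutrophil cannot begin apoptosis, so the evening slide shows the morning's morphology. Expect very few apoptotic forms, as is normal in healthy circulating blood. Finish your farm work, then stain and score as planned.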